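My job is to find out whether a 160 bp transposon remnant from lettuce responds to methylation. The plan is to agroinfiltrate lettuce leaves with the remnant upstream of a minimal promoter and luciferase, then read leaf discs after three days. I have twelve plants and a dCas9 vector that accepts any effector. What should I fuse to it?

I notice that my test material will sit in cells able to make the very modification I'm studying. If they do, my reference sample is a treated sample, and further treatment will understate the effect.

That reminds me of human UDP-glucose dehydrogenase, which emerges from bacteria already carrying an inhibitor-like metabolite. Its uninhibited behaviour appears only after stripping.

Lettuce could similarly methylate my reporter unasked, and with only a methyltransferase I might label it unresponsive. Nicotiana benthamiana can behave this way, though the mechanism is inferred. For lettuce it is just a suspicion, which bisulfite sequencing of the unedited reporter from leaves should settle.

I'll therefore build a TET1 demethylase fusion alongside the methyltransferase, each with a dead counterpart. Central and terminal guides will go in singly, with scrambled controls on the same leaf. If only targeted, active TET1 lowers the signal, methylation supports activity; a rise means repression. I'll distrust any null unless methylation actually moved. If lettuce seems to saturate the remnant, I'll test gains in methylation-free budding yeast.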